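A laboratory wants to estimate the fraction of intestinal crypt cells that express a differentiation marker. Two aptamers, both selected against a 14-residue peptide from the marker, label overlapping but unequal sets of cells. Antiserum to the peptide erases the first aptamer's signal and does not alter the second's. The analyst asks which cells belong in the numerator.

The count depends on what survives blocking. In a simple model, staining is S = T + O, where T comes from the target and O from other molecules. If antibodies obstruct a fraction c of the aptamer's target sites, the remainder is (1 − c)T + O.

Unchanged staining therefore means that either T or c is near zero. The latter is plausible, because an epitope may take only seven residues and the serum may recognise just the other half of the peptide.

To examine c, make antibody the only link between peptide and a bead. Load protein A beads with the serum's antibodies, add peptide to half, wash, add aptamer and wash again. Quantify eluted aptamer by real-time PCR and calculate E = copies with peptide / copies without. E well above one for the second aptamer, but near one for the first, supports an unobstructed site.

To examine T, stain with aptamer pre-incubated with a 50-fold molar excess of recombinant marker. Its signal should decline while an unrelated aptamer's stays steady.

If both tests pass and a blotted pull-down detects endogenous marker, provisionally include the second aptamer's cells, remembering that additional targets remain possible. Until then, report both counts separately.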